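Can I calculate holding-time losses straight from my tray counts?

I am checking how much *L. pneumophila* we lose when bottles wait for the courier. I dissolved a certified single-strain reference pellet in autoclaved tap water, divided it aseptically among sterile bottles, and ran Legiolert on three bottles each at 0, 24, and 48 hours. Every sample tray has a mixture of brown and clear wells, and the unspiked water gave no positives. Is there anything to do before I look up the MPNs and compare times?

You can go straight to the table. Count the positive large and small wells, look up each tray's MPN, and apply any dilution factor.

Tray counts become misleading when the water contains other bacteria that can turn the medium brown or turbid. In real plumbing, such an organism can settle at one tap and fill its trays visit after visit, so positive wells from those samples need species-specific PCR. Your bottles hold autoclaved water and one certified strain, which leaves nothing else to grow. Identifying the wells would only tell you what you put in.

Take log10 of each concentration and average the three bottles at each time. Subtract the 24-hour and 48-hour means from the starting mean to get the log losses. Percent recovery is 100 × 10^(−loss). Give a confidence interval for each difference, because MPN estimates are fairly imprecise and three bottles may not resolve a small decline. In your write-up, say that the result describes this strain in sterilized water at your storage temperature.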